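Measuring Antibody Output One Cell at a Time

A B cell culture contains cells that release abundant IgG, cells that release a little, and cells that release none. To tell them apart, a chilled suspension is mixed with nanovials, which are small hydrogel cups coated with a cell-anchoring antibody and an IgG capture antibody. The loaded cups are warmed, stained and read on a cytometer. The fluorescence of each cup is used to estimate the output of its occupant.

Chilling alone does not protect this measurement. Plasma cells still release some IgG during loading, and it reaches other cups, where it stays bound through washing and makes non-secretors appear positive. Therefore, add unconjugated anti-IgG to the cells at about 25 µg/mL before they meet the nanovials, and leave it present throughout cold loading. Rinse it away on a strainer before warming, or it will compete for the true signal. Collect secretion at 37 °C for only about 30 minutes, since longer capture can saturate the cups and make strong and moderate secretors indistinguishable.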